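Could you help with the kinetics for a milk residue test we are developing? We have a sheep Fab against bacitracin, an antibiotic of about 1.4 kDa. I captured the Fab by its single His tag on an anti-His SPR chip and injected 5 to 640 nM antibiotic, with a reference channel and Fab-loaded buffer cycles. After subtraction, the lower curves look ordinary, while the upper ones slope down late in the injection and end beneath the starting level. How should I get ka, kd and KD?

Those upper curves make the default global 1:1 fit unsafe. Antigen binding can apparently dislodge Fab held by one His tag, and your buffer cycles only correct for Fab that leaves without antigen. Since a Fab weighs about 35 times as much as bacitracin, losing 1% of it cancels roughly a third of your maximum signal. A model that must return to zero will tend to overestimate kd, and the false plateau will distort ka.

Here is how I would proceed.

1. Inspect the raw reference channel. Bacitracin sticking there could also produce negative subtracted responses, so rule that out first.
2. Export the double-referenced curves and handle association and dissociation separately.
3. Trim each association at its plateau, leaving out the downward stretch. Fit what remains to R = Req × (1 − exp(−kobs × t)).
4. Fit kobs = ka × C + intercept, with C in molar units. The slope is your ka.
5. Restart the clock at the end of injection and fit R = A × exp(−kd × t) + offset. Let each offset go negative if it needs to, since departed Fab lowers the baseline.
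6. Calculate KD = kd/ka. If the rates are too fast to resolve, fit the plateaus before any decline to Req = Rmax × C/(KD + C) and report KD alone.

The cause of the release is not established, and this workaround lacks independent validation, so test your answer. The kobs plot should be straight, its intercept should be compatible with kd, and kd should not increase with concentration. Move the fitting windows and refit without 640 nM. If estimates wander or residuals curve, a constant offset is inadequate, and you should repeat with biotinylated Fab.

Report your exclusions, the antibody format and the capture method. If the milk test will use whole IgG, measure that too, because affinity can differ severalfold between formats.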